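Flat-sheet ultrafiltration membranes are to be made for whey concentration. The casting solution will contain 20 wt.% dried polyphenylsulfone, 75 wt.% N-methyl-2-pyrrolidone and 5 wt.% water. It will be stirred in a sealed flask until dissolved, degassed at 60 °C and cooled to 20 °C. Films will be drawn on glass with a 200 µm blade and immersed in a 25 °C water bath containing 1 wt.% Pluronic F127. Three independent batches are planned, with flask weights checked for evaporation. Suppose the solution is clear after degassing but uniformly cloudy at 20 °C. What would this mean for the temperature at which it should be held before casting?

The holding temperature depends on what is scattering the light, since a second liquid phase, a solid impurity and trapped gas each call for different handling. Bubbles are a poor candidate, because the solution was clear after degassing and cooling would not be expected to release gas. Evaporation is also unlikely in a sealed flask, and the weight checks would expose it.

Commercial polyphenylsulfone can carry residual salt and cyclic oligomers from its synthesis. Insoluble salt should already have been visible at 60 °C. Oligomers can crystallise from sulfone polymer solutions, but this typically produces a haze that builds during storage and resists mild rewarming. Uniform clouding that accompanies cooling fits that process less well.

The remaining consideration is the water. Polyphenylsulfone tolerates little of it in N-methyl-2-pyrrolidone, and 5 wt.% at this polymer loading plausibly lies near the limit. Any moisture already in the hygroscopic solvent would narrow the margin further. Since solvent quality falls on cooling, the natural reading is that the mixture has crossed its cloud point somewhere between 60 and 20 °C and begun separating into two liquids. Holding it there would let the droplets coarsen, risking defects that leak whey protein and pore structures that vary with waiting time. The Pluronic is confined to the bath and plays no part at this stage.

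The solution should therefore be held sealed above its cloud point, and 20 °C is too cold. This reading is very likely correct, although the two observations only bracket the transition and do not show that 25 °C would suffice. Each batch will be rewarmed until clear and cooled in steps to locate the onset of haze, and all three will then be held at one temperature, about 10 °C above the highest onset. The glass and blade will be warmed to match, because a 200 µm film on a cold plate could cool through the same boundary before reaching the bath.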